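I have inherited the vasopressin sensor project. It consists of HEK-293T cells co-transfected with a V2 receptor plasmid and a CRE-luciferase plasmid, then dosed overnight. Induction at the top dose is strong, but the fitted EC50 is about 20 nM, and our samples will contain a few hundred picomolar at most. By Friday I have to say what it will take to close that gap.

The usual move is to retune plasmid doses and add an amplifier, but that trusts an EC50 that transient co-transfection can inflate a hundredfold or more. Uneven copy number is the likely cause, and changing doses leaves cells uneven. I will integrate the receptor with a selectable Sleeping Beauty transposon, select for about ten days, and transfect the reporter into that pool. Then I will measure EC50 from 1 pM to 10 µM beside co-transfected cells, since evidence across receptors is thin. I will only consider amplification if stable cells miss our range.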